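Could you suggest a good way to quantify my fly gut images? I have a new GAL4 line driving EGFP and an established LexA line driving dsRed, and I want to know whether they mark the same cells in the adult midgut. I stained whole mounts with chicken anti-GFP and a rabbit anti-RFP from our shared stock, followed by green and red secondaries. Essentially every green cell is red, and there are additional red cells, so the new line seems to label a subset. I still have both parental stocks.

Start with those parental stocks, because a staining artifact could produce exactly this subset pattern. Some rabbit anti-RFPs detect EGFP in addition to dsRed. Two entirely separate populations would then appear as one double-labeled group and one red-only group. The evidence is slim and comes from cultured cells, so test it in your guts.

1. Dissect flies carrying only the EGFP driver and reporter, and flies carrying only the dsRed pair. Give both all your antibodies and your usual microscope settings.
2. Look for red in the EGFP-only guts, including the brightest cells. This is the deciding observation.
3. If you find it, repeat without the rabbit primary. If it vanishes, that primary is responsible. If it stays, investigate the secondaries, bleed-through and gut autofluorescence.
4. Swap out an offending antibody and rerun the controls, or view native dsRed without it, knowing that faint cells may be lost. To compare native and antibody signals directly, use a far-red secondary, since your red one overlaps dsRed.
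5. Take thresholds from the controls, then count double-positives as a share of green cells in each gut.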